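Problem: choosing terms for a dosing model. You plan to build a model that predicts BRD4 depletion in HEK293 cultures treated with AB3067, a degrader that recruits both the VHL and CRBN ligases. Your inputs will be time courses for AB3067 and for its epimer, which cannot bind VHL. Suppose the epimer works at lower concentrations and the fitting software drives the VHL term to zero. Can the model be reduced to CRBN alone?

Diagnosis: The fit treats the epimer as AB3067 with VHL switched off and everything else equal. In HEK293 cells that assumption is false. The epimer is the more potent BRD4 degrader, yet removing VHL makes AB3067 itself tens of times weaker and halves its maximal rate. A CRBN-only model would omit a major route.

Remedy: Collect new inputs with AB3067 alone in matched wild-type, VHL-knockout and CRBN-knockout cells. Use a threefold series spanning 5 pM to 3 µM and follow BRD4 for 24 hours. Extract the half-maximal concentration and maximal rate for each line. Constrain the CRBN route with the VHL knockout, the VHL route with the CRBN knockout, and their combined action with wild-type cells. Restore the missing ligase where possible, since differences between clones can distort these values.

An epimer can stand in for VHL loss only when its curve coincides with the parent's in VHL knockouts. This one remains more potent there, so exclude it from the fit.

A modeler might ask, "What makes the epimer stronger, and must I know that before refitting?"

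More of it probably gets into or builds up in cells, since it binds CRBN better than the parent in live cells but similarly in lysed ones. It could also form a more productive complex with CRBN and BRD4. Neither explanation affects a comparison that uses the same molecule throughout. Keep the VHL term and refit to the knockout data.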